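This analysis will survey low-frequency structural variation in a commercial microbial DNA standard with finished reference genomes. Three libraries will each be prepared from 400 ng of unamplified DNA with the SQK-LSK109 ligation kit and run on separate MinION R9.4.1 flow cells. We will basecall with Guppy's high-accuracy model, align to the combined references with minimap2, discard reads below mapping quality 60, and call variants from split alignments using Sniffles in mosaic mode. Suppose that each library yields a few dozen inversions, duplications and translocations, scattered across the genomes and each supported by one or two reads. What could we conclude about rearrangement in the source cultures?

We could not conclude that the cultures contain any rearrangements. Ligation can join unrelated fragments, and consecutive molecules can be recorded as one read. Even without amplification, such chimeras can make up very roughly one percent of reads, easily enough to explain dozens of scattered calls. Both halves align well, so the mapping quality filter retains them, and similar counts across libraries are expected from shared chemistry. We will estimate this background from junctions between different species, and remove reads with internal adapters or fold-back structure. Only breakpoints that recur in independent libraries, outside repeats, will count as candidates, to be confirmed by junction PCR on the original DNA.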